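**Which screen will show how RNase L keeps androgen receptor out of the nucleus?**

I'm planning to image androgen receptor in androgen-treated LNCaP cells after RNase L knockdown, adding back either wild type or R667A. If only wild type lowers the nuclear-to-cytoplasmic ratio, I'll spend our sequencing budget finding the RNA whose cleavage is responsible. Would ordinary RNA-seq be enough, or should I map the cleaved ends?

**Best answer**

Mapping ends identifies cleavage more directly, but both screens assume that a responsible RNA exists, and R667A alone won't establish that.

R667A does fail to restore suppression of androgen signaling in depleted LNCaP cells. However, Y312A, which changes a contact with the activator 2–5A, restores it, and neither shows rRNA cleavage in HeLa cells given poly(I:C). Perhaps Y312A preserves an interaction that R667A upsets. It is also possible that it cuts a few RNAs in prostate cells, which would make your screen worthwhile. The discrepancy hangs on this one mutant, so investigate it with your imaging assay first.

1. Above all, compare different ways of disabling the enzyme. Image vector, wild type, R667A and Y312A together, using knockdown-resistant constructs. Choose the single activator-contact change, because the double mutant K240/274N doesn't rescue and would just seem to confirm R667A.

2. Blot for each protein and assay cleavage in your own LNCaP cells. A failing mutant only counts if it is expressed about as well as wild type. A rescuing mutant that still cleaves needs replacing with another variant.

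3. Express residues 1–335, which retain the complete ankyrin region and have no nuclease domain. Ask whether they shift your ratio away from vector as full-length protein does. Overexpressed on top of endogenous RNase L, this fragment suppresses androgen signaling, which argues against a need for cutting. Avoid trimming further, as E265X fails to rescue. A negative fragment result wouldn't prove your model.

4. Confirm any fragment rescue in knockout cells, where native enzyme can't contribute.

Then allocate the budget. If every disabled mutant fails, a cleaved target is plausible, though unproven, and end mapping is a sensible next step. If one rescues without measurable activity and the fragment works in the knockout, cleavage is dispensable for limiting nuclear receptor, and you should spend the money looking for binding partners.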